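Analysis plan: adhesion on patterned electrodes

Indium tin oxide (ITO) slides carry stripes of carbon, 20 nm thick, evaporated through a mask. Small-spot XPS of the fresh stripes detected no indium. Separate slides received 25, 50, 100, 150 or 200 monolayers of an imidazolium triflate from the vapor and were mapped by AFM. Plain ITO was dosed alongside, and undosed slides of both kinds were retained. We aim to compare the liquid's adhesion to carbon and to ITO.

A droplet will count as resting on carbon only where the stripe is intact after dosing. The liquid can displace evaporated carbon, so neither the mask layout nor the earlier XPS can settle this. Including opened areas would probably make the two materials look too similar in every replicate, by an unknown amount.

1. We will first examine gaps and pinholes by SEM at 20,000–100,000×, looking for ITO grains, retracted carbon and tiny droplets among large ones. Undosed slides will provide reference textures and roughness.
2. Suspect patches will be checked for AFM steps near 20 nm. Renewed indium signal will support damage, but its absence will not clear a slide, because liquid can hide it.
3. We will exclude damaged patches and stripe edges, where liquid can creep underneath. ITO values will come from the plain slides, since droplets beside stripes may be enlarged.
4. Angles will be compared at one shared dose below the onset of damage, provisionally 50 monolayers, since a triflate can open the coating by about 100.

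If no dose qualifies, we will report apparent angles on an altered surface and repeat at lower doses before calculating adhesion.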